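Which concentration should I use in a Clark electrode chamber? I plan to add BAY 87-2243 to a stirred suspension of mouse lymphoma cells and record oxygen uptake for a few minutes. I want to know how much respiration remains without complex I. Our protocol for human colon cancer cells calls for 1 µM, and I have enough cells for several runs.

Best answer: Spend your first runs on a titration, because 1 µM could leave complex I working. Acute blockade takes roughly twenty times more BAY 87-2243 in B16-F10 mouse melanoma than in two human cancer lines, yet only twice as much EVP 4593. No general mouse rule is established, so measure your own cells.

Find the lowest concentration that abolishes maximal respiration, stimulated with separately titrated FCCP. Then check growth against vehicle in parental cells and isogenic complex I knockouts. If only the parental cells slow, use that concentration, however high it looks.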